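A tube of antigen-coated magnetic beads, refrigerated for several weeks, can give different antibody readings from those it gave when new. Some rise and others fall, probably because the attached proteins are unstable.

Plasma can change during lengthy extraction, too. A fragile metabolite of a radiolabelled drug can vanish, probably by becoming another labelled compound, while recovery of radioactivity stays high. In both cases, the material measured seems to have altered since it was prepared.

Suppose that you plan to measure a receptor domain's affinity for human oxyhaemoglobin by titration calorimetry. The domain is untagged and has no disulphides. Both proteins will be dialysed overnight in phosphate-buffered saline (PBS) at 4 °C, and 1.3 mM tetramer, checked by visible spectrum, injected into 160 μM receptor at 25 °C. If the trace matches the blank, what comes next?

This schedule also leaves reactive material time to change before measurement. Dialysis corresponds to bead storage, and the spectrum, like recovered radioactivity, can miss the change, since it reports on haem and not side chains. Oxyhaemoglobin releases superoxide and peroxide, which probably damage the binding surface. At millimolar concentration, one cold night without reductant can hide a real interaction, so treat the trace as inconclusive.

1. Start with fresh proteins, because the damage may be irreversible.
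2. Dialyse both overnight at 4 °C against PBS containing fresh 1 mM β-mercaptoethanol (70 μL per litre).
3. Repeat the titration, subtracting a full haemoglobin-into-dialysate blank.
4. Test a known binder against the original and protected haemoglobin. Binding only to the latter implicates handling.
5. If the protected receptor titration is still flat, vary the temperature and confirm by pull-down.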